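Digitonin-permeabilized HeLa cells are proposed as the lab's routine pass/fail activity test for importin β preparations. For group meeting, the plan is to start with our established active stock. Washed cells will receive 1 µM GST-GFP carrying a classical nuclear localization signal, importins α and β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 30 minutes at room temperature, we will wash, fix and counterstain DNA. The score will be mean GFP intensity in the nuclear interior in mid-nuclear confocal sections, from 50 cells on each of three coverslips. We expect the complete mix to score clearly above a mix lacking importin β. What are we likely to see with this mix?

The first thing that could erase your contrast is cargo entering nuclei unaided. GST dimerizes, making GST-GFP roughly 110 kDa, so little should diffuse through intact pores in 30 minutes. Digitonin can damage the nuclear envelope in excess, but it strongly prefers the cholesterol-rich plasma membrane. Leaky nuclei would also admit cargo with or without importin β and lose much of it on washing, so they should not create a false pass.

Washed cells retain some importin β, which could support a little import once you supply importin α and Ran. Most soluble receptor leaves with the cytosol, however, so I would expect this to raise the baseline without matching the complete mix. Washing also depletes CAS, which returns importin α to the cytoplasm. That may limit repeated rounds, but the bath is enormous relative to the nuclei and keeps supplying fresh importin α.

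Importin β itself binds nucleoporins and can hold cargo at the pores if nuclear RanGTP is scarce. You supply Ran, NTF2 and energy, while the exchange factor RCC1 stays on chromatin, so the release machinery is present. Scoring the interior in mid-nuclear sections also keeps docked cargo from counting as imported. Conversely, RanGTP outside the nucleus could break up import complexes prematurely, but RanGAP retained on the cytoplasmic face of the pores converts it to RanGDP.

The buffer gives no reason for concern either. Nucleotides bind magnesium, which you supply, acetate salts are compatible with transport, and DTT protects the transport factors without affecting GFP fluorescence. Fixation may dim GFP somewhat, but it acts on both conditions alike. Finally, 1 µM cargo is readily visible, and with 50 cells on each of three coverslips, a large difference should stand out from variation in permeabilization.

You are therefore likely to see bright nucleoplasmic GFP with the complete mix, perhaps with darker nucleoli and some rim staining, and much dimmer nuclei without importin β. The size of the difference remains to be measured, but I expect your active stock to score clearly above the omission control. Go ahead as planned.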